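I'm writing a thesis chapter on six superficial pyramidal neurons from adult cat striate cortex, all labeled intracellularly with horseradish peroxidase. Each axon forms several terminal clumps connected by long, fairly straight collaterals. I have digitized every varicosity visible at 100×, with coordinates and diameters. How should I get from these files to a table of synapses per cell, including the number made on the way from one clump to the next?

Your table needs two separately converted columns. Varicosities in clumps almost always form synapses, but only around half of those on connecting collaterals do. The others contain mitochondria without vesicles, so a direct tally would nearly double your figure between clumps.

1. Tag every varicosity as belonging to a branched clump or a straight connector, and document your diameter cutoff. Including more tiny ones probably changes the conversion.

2. Enter the clump count unchanged and multiply the connector count by 0.55, whether or not you see myelin. Add the columns for each cell's total.

3. Give bounds using 0.4 and 0.7 for the connectors. Mention that the underlying evidence is sparse and the uncertainty could be greater.

4. If tissue remains, preselect varicosities across your size range from both compartments in several neurons. Section completely through each for electron microscopy, and score vesicles and a postsynaptic density. Divide positives by everything examined, and compare neurons before combining them.

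In your discussion, avoid inferring that fewer synapses along connectors also means weaker ones.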